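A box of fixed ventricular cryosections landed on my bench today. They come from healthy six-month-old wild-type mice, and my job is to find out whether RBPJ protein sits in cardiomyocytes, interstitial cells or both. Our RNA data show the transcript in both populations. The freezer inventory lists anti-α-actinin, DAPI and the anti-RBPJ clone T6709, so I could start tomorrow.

These hearts should have little Notch activity, though, and that activity is what T6709 staining seems to reflect. I could get an almost empty map of a protein that is really there. To ask where RBPJ is present, I need an antibody against the total pool, so I'll use Cell Signaling's rabbit D10A4, starting at 1:300. The clone comparison rests largely on chromogenic work, and reports conflict. Before mapping anything, I'll test both by fluorescence on spare sections, with and without retrieval, and look for distinct nuclear signal.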